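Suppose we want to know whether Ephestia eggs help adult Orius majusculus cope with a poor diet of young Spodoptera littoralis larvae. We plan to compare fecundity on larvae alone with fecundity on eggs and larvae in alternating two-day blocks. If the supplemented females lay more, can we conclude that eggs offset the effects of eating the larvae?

The usual reasoning assigns supplemented females half the larvae, wrongly assuming an unchanged feeding rate. Total removal equals prey periods times removal per period. Alternation halves the first and cuts the second to about a third, leaving roughly 1/2 × 1/3 = 1/6. Higher fecundity could therefore reflect living on eggs while largely skipping larvae.

Count removal per living bug under both schedules, subtracting predator-free losses, and keep larvae alone as the worst case. Add eggs alternating with no prey. If those females lay as well as the supplemented ones, conclude that larvae add no detectable benefit, and don't claim improved tolerance.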